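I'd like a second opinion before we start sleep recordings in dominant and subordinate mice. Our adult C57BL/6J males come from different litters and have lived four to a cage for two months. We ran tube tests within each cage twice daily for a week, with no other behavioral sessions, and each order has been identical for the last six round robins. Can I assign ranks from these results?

Tube contests mainly read out relationships that animals have formed elsewhere. That makes trouble when singly housed strangers meet only in the apparatus, since their order tends to keep shifting and they need home-cage encounters first. Your males have shared cages for two months, so they have already had that experience.

Assign ranks from the wins and begin recording. Six matching round robins exceed the four you should require. Stability varies between laboratories, so check yours with another tournament when the recordings end.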